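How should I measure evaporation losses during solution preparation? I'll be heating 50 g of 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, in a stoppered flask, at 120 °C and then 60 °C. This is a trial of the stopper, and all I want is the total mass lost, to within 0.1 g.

Best answer: Heating a concentrated polymer blend can split it into phases, which matters whenever a portion must represent the whole. Yours will split, as it is two-phase from 20 °C to about 200 °C. For casting, you would chill it to about −16 °C and return it only to room temperature to get a temporarily clear liquid.

But you want total mass, and rearranging material inside a flask cannot change that. Just weigh by difference. Weigh the filled flask with its stopper and stir bar to 0.01 g, run both heating stages, cool to room temperature, wipe the outside and reweigh. The decrease is your loss, cloudy or not.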